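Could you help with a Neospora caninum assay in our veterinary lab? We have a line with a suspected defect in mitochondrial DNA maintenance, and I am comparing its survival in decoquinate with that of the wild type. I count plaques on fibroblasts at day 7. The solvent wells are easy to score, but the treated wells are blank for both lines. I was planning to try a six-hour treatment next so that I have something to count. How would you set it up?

I would keep the decoquinate on and give the plates more time. Six hours of treatment would tell you about recovery after washout. Decoquinate inhibits mitochondrial electron transport, and a line with impaired mitochondria might survive it while growing too slowly to form plaques by day 7.

1. Let the parasites invade without drug, then replace the medium with drug or matched solvent. Put the solvent wells on separate plates and prepare several treated spares.
2. Leave the scoring plates still. On days 5 and 7, search the spares at high magnification for clusters of healthy vacuoles, which indicate survivors.
3. Fix one treated set on day 5 to catch rapid growth, and fix the solvent plates on your usual day.
4. When the clusters become countable plaques, fix the main treated plates for both lines together.
5. Stain, count even the small plaques, and report 100 × treated plaques / solvent plaques with both fixation times.

Plan provisionally for day 12. That timing comes from a single Toxoplasma lineage and may not transfer to Neospora, so let your spares decide.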